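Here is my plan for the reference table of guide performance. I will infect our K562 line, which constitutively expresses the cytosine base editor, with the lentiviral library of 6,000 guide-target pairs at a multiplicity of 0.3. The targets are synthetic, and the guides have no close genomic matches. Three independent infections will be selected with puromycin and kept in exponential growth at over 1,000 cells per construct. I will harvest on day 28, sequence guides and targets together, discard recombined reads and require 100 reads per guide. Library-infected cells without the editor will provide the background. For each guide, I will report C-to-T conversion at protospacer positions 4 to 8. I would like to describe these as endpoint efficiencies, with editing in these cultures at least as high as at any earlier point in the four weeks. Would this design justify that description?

A converted base is effectively permanent once both strands carry the change, so within a cell lineage, editing should only accumulate. Your reads, though, measure the fraction of a population that is edited. For that fraction never to fall, edited lineages must keep pace with unedited ones for four weeks.

Several things that could disturb it are well controlled. Over 1,000 cells per construct makes drift small, discarding recombined reads protects the pairing, and the editor-free cells reveal synthesis and sequencing errors. A hundred reads leaves a standard error of up to five percentage points, but that has no preferred direction. And with synthetic targets and no close genomic matches, the intended edit should cost a cell nothing.

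But does the editor itself cost anything? Cytosine base editors can deaminate DNA and RNA independently of the guide, and high expression can slow growth. Even a constitutive line can contain cells that express weakly or become silenced. Those cells would carry fewer edits and could divide faster, while puromycin selection for the library would keep them. Once editing nears its plateau, their expansion would pull the edited fraction down.

The difference need not be large. Suppose a target is 60% edited on day 10, little new editing follows, and edited lineages expand 5% less per day. By day 28 you would measure about 37%. All three infections could agree on that figure because they share a parental line, and the editor-free control could not expose the loss. I cannot tell whether your line behaves this way, but a single harvest looks the same whether editing rose to its final value or fell to it.

So the design supports “conversion at day 28,” but not the claim about earlier times. Keep the cultures as planned, and also sequence samples taken at full coverage around days 7, 14 and 21. If day 28 matches or exceeds them within error, say so for those sampled times. If editing has declined, report the time course.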